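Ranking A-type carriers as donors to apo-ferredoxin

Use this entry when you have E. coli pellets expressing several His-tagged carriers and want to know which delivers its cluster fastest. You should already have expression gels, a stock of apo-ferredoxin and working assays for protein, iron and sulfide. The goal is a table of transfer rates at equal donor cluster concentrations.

1. Purify half of each pellet in air and half anaerobically, keeping buffers identical. A blanket glovebox rule can lose a good donor: mouse ISCA2 does well there, but mouse ISCA1 can precipitate despite retaining a transferable cluster in air. Experience differs between labs, so test every construct.
2. Overlay the UV-visible spectra before considering recovery. Oxygen can change a cluster's type or ligands without unloading the protein, so you could end up ranking artifacts. Resolve doubts by resonance Raman or Mössbauer spectroscopy.
3. Where spectra disagree, use the anaerobic material, since oxygen alteration is likely.
4. Where they agree, maximize moles of soluble monomer × occupancy / 2, because only loaded protein donates. For one [2Fe–2S] per dimer, occupancy is the lower of iron and sulfide per monomer.
5. Where only air succeeds, you lack a reference. Compare induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy to identify the form present in E. coli.
6. Measure all rates anaerobically at matched cluster concentrations. Surviving purification in air does not make transfer safe there.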